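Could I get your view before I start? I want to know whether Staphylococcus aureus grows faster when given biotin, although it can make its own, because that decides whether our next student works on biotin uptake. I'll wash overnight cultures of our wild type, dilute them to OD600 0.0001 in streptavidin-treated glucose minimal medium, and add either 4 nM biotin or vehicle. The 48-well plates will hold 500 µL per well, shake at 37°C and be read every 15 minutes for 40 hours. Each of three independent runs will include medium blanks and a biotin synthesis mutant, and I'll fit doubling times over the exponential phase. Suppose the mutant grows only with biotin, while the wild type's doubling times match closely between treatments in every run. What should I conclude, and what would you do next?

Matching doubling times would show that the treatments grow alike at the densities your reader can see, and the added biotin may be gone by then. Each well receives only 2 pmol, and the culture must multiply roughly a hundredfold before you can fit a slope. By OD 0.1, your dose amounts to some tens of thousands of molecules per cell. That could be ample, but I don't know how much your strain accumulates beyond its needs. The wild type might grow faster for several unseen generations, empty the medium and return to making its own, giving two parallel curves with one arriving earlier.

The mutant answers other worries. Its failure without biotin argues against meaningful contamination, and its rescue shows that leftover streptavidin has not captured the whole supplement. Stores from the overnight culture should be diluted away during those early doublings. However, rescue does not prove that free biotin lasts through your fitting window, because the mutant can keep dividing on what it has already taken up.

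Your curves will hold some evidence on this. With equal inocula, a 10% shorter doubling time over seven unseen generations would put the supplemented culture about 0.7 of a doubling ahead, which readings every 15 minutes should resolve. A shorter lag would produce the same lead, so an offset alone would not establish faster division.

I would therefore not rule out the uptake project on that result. Look for that offset in your curves, but also ask what was held constant in every well, since a null result covers only the conditions tested. All these cultures grow at 37°C, near their optimum. If making biotin does not limit them there, even an inexhaustible supplement would leave the slope unchanged.

Reasoning gets us as far as trying another condition, while the choice comes from limited experimental evidence in this organism. Supplied biotin can shorten the doubling time of S. aureus substantially at around 30°C, even when it does nothing detectable at 37°C. The cause is unsettled, and not every laboratory finds the same thing, so treat this as something to test in your own wild type.

I would report no detectable rate benefit at 37°C in this medium, and next run 4 nM biotin against vehicle at 30°C for about 40 hours, keeping the mutant as the medium check. Assign the project after that comparison, with consistently faster supplemented growth counting in its favour.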